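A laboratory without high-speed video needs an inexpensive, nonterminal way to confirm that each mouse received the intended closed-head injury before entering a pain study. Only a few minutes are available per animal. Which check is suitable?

Use the righting reflex time, and ink the impactor tip to mark where it lands. Immediately after impact, lay the mouse on its back on a warm pad and time from the end of anesthesia until it rolls onto all four paws. Shams usually right within about a minute or so after brief isoflurane, while injured mice typically take longer, sometimes several minutes.

Keep anesthetic concentration and duration identical, because both affect righting. Set an acceptance range from your own pilot shams and injured mice before the study, and record apnea and any signs of skull fracture too.

Righting confirms an acute injury effect, but it doesn't show placement, measure head motion or predict pain, so check the mark against external landmarks and log the device settings and any mishits. With repeated rotational impacts, hits a few millimeters ahead of bregma can delay righting as usual yet produce little facial sensitivity. If anesthesia obscures the righting difference, add a brief neurological severity score at one hour.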